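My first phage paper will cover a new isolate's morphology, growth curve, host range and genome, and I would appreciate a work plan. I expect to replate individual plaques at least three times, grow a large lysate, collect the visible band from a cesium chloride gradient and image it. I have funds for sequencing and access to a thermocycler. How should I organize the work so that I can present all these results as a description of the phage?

Your growth curves and host-range results will arise from everything infectious in the tube, while the gradient sorts particles only by density and the microscope shows only their form. Two dissimilar genomes can remain together through three or more plaque purifications and banding, with just one particle form in view. Your results could then credit one phage with the behavior of a mixture.

The evidence comes from a single stock of freshwater cyanophages. Why it happens, how often, and whether it extends to other hosts or strictly lytic phages are all open, so build the check into your work.

First, settle which stock you will use for the assays and sequence that material. Purify its particles and digest free DNA with nuclease before extraction. If you assay the whole lysate, do not assume that one band represents it.

Second, assemble every clean read de novo and look at all the viral contigs. Count the complete genomes, requiring each to have its own terminase and structural genes. This is the decisive step, and saving only the best contig defeats it.

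Third, align the reads to the assembly. Look through the unmapped reads for a scarce phage, and look for consistently mixed bases that could mark close relatives assembled as one.

Fourth, if you find more than one genome, make a specific primer pair for each. The large terminase gene is a usable target. Run PCR on lysates raised from separate plaques and on uninfected host. Amplification from the host points to a possible prophage or culture contamination. Should a plaque show only one marker, try regrowing and resequencing it, without assuming that more picking will succeed.

Finally, word the paper to match. Keep all traits under the stock until the sequence is in, even if the host range is narrow. If several genomes persist, describe them as co-occurring and keep that wording. If one explains the viral reads without consistently mixed bases, leave out the fourth step and describe one phage, within your detection limit.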